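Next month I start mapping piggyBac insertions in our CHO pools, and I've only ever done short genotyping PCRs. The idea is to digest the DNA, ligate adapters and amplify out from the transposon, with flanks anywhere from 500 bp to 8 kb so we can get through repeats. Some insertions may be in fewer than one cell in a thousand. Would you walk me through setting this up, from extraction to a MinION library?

I'd use splinkerette-style nested PCR, rehearsed on a known clone diluted 1:1,000 and 1:10,000 in parental DNA. Your main risks are losing rare insertions and letting short products take over.

Extract high molecular weight DNA from about five million cells with RNase treatment and wide-bore tips, and quantify by Qubit. Wait until donor plasmid has diluted out, usually two to three weeks. One microgram represents roughly 170,000 cells, so a 1 in 10,000 insertion starts at only 17 copies before losses.

Digest 5 µg with each of two or three six-base cutters separately, choosing enzymes insensitive to CpG methylation that don't cut between your primers and the transposon end. Clean up, then ligate a tenfold molar excess of annealed, compatible adapter overnight at 16°C. The splinkerette design makes amplification depend on the transposon primer firing first. Remove free adapter with two 0.6x bead cleanups.

Run eight 50 µL reactions per digest, each with 250 to 500 ng DNA, hot-start long-range polymerase and 0.2 µM primers. Use 8 to 10 minute extensions at the enzyme's recommended temperature. Amplify in rounds of ten cycles: after each, clean with 1.0x beads, elute in 30 µL and carry 10 µL into fresh mix. Short rounds can keep rare long products amplifying alongside short ones, probably by removing primer artefacts and renewing reagents. Do two rounds with outer primers, pool, then do one or two with nested primers, stopping once you have enough DNA. Place the nested primer so reads retain the transposon end, and include parental and water controls.

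Expect a smear or many bands. This schedule may behave differently with splinkerettes, so check that a known long flank survives in your rehearsal. Only if long products are missing, reduce cycles or gel-select products above 2 kb and amplify them separately.

Clean with 0.6x beads (0.8x if you're losing 500 bp flanks), then end-prep about 200 fmol per sample (400 ng at 3 kb) and follow the native barcoding protocol. Use Short Fragment Buffer, since the long version depletes products under 3 kb. Aim initially for a million reads per pool.

Call insertions where the transposon end meets TTAA and genomic sequence, filter out plasmid backbone, and confirm important ones by junction PCR. Read counts only roughly reflect abundance, so add UMIs to the adapters if frequencies matter. If restriction sites leave gaps, use sheared DNA instead.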